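Can a routine step do more chemistry than you asked of it? Hydrochloric acid, used to remove a protecting group, can also strip bromine from a very electron-rich aromatic ring or replace it with chlorine, probably because acid reverses the bromination. The chlorinated impurity looks so similar by proton NMR that it can pass unnoticed.

In general, conditions chosen for one task act on any susceptible group, depleting the intended compound and creating relatives.

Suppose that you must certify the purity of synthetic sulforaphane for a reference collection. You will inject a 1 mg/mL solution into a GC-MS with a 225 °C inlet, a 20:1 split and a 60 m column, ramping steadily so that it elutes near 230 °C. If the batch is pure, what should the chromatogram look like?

Here too, a molecule meets forcing conditions before anyone inspects it, and they may alter it.

| Role | Synthesis | Purity test |
|---|---|---|
| Intended task | Deprotection | Separation |
| Stress | Acid | Minutes of heat |
| New form | Chlorinated ring | 3-Butenyl isothiocyanate |
| Inadequate check | Proton NMR | Product's normal peak |

Expect a diminished sulforaphane peak with a broad hump just before it. Sulforaphane decomposes along the column, so its product arrives over a spread of times. A good batch could be rejected.

To obtain a fair purity figure:

- Hold the oven at 150 °C until sulforaphane has completely eluted. Allow 14 minutes on a 30 m column, and longer on this one.
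- Keep the inlet settings, which cost under 1%, and leave the transfer line at 250–290 °C.
- Follow m/z 113 across a pure standard's entire run, confirming that the hump is absent before you integrate anything.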